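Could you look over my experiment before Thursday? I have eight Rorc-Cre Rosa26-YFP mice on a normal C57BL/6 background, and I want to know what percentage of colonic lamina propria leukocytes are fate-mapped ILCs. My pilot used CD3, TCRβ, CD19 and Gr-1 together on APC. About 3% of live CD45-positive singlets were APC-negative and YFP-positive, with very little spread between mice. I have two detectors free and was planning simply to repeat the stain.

Put CD5 on one of those free detectors and count only the CD5-negative cells as ILCs. Your mice are full of YFP-positive αβ T cells, and those that reduce CD3 and TCRβ together will hide in the APC-negative gate. They generally keep CD5. Such cells can account for around half of a gate like yours, sometimes more, and the error can repeat neatly in every mouse.

On Thursday, draw your existing gate and then plot CD5 within it. Position the cutoff with a fluorescence-minus-one tube and the conventional T cells from the same colon. Find the CD5-positive fraction, f, for each animal, and multiply its apparent percentage by (1 − f). If f were 0.5, your 3% would become 1.5%. Use your own measurements, since the available estimates are few and depend on the panel.

Include the CD5 plot in your figure. The pilot cannot be corrected afterwards, so label it by its markers and state that it may contain many T cells. Add RORγt staining if you want to identify current ILC3s.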